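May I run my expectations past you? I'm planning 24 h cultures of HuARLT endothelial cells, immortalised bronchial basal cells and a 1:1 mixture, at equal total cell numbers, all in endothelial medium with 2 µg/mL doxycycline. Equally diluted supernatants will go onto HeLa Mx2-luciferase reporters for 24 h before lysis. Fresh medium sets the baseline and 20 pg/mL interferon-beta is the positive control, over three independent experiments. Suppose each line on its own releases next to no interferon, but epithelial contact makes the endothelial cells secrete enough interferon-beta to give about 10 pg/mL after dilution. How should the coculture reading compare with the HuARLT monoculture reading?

Let's begin where the interferon is made. Doxycycline drives the immortalising genes that keep HuARLT cells proliferating, so we might wonder whether it also provokes interferon. But all three cultures receive the same 2 µg/mL, and we have supposed that each line alone releases almost none under those conditions. Doxycycline alone therefore cannot explain a difference. The mixture contains only half as many endothelial cells, but our 10 pg/mL already allows for that.

Next we follow the interferon into the medium and across to the reporter plate. Some is consumed by the producing cells, some sticks to plastic, and some decays. Our figure applies after dilution, so only later losses count. They would have to remove most of the activity to hide the signal, which is unlikely in protein-containing medium, and the positive control faces similar losses.

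Finally, interferon binds the HeLa receptors, activates Mx2 and yields luciferase. Diluted doxycycline and spent medium arrive with it, but Mx2 is not a tetracycline-controlled promoter, and equal cell numbers and dilutions make the carryover similar. We would need strong inhibition peculiar to the coculture to erase the difference, and nothing here points to that.

So we should see the coculture reading clearly above the HuARLT monoculture, which should sit near the fresh-medium baseline, as should the basal cells. If the response is approximately linear over this range, the coculture's rise above baseline will be roughly half that of the 20 pg/mL control. The exact fold increase over monoculture depends on the reporter's background.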